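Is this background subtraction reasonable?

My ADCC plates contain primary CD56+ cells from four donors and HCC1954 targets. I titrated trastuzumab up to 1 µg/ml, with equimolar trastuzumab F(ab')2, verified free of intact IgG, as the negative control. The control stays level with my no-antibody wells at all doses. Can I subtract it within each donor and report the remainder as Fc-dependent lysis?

Yes, you can. The control to worry about with primary cells is a deglycosylated whole antibody, which still has an Fc and can trigger substantial killing despite looking inactive in binding or NK92 tests. Your F(ab')2 has no Fc at all, and it already sits at baseline with the very effectors you are using.

Convert your readings to specific lysis, subtract the matching control value for each donor, and fit your usual four-parameter curves. It is fair to describe the difference as Fc-dependent lysis.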